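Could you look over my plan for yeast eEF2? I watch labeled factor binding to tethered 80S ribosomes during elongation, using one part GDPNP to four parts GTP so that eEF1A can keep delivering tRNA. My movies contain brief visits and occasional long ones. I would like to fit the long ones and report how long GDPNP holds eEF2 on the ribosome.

One mixture cannot establish an intrinsic lifetime. Bacterial EF-G appears to escape by swapping GDPNP for GTP while still bound, so richer analog mixtures prolong stalls severalfold through analog rebinding. That is inferred from kinetics, and eEF2 needs its own test.

Run 1:4, 1:1 and 3:1 GDPNP:GTP at constant total nucleotide, plus GTP alone. Fit two exponentials to each condition, leaving both the slow lifetime and its fraction free, and correct for bleaching. If only the fraction rises, one lifetime will serve. If the lifetime rises too, exchange is supported, so report each value with its ratio.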